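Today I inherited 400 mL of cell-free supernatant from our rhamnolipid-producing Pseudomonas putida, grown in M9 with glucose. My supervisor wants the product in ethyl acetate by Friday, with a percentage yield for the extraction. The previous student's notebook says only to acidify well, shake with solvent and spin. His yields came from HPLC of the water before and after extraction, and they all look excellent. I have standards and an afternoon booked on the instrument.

First I need to decide what counts as yield. His figures describe removal from water, which can be almost complete even when half the product or more never enters the solvent. The remainder apparently lodges in an interphase, probably made of proteins and peptides, that can survive spinning.

This makes "acidify well" too vague. That layer grows when conditions are either too acidic or not acidic enough, so I will titrate to pH 3.0 with HCl and come back up with NaOH if I go past it.

After reserving a starting sample, I will shake 25 mL portions with 5 mL of ethyl acetate for half an hour at room temperature and roughly 250 rpm, then centrifuge. Some solvent dissolves in water, so I must read both final volumes before assaying each phase.

Friday's figure will be 100 × (organic concentration × organic volume)/(starting concentration × starting volume). I will save any middle layer in case the masses fail to balance. The exact optimum is unknown, so a persistent layer would send me to triplicates at pH 2, 3, 4 and 5, judged by organic yield and boundary clarity.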